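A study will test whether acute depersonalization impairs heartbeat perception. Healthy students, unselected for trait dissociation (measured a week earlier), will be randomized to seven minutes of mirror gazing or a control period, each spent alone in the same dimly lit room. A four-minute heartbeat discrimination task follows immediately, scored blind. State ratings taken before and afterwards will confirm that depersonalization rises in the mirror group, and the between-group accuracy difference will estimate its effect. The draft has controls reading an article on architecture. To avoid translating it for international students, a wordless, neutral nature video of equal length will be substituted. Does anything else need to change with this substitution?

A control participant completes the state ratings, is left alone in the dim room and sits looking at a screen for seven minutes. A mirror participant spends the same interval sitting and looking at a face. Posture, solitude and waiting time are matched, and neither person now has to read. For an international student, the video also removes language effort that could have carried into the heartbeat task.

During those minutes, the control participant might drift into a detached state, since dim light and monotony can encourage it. The article gave that person something to work through, while the video asks only for watching. This matters because your estimate depends on the groups differing in depersonalization. If both become detached, a real impairment could produce little difference in accuracy, even though the mirror group's ratings rise exactly as hoped.

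Moving scenery might hold attention well enough to prevent this, or it might encourage the drift, and thinking alone will not choose between them. Experimental evidence, which is still limited, indicates that a few minutes of solitary nature viewing in dim light can itself increase depersonalization at average and high levels of trait dissociation. Factual reading seems to produce little such change, although readers can still become absorbed. With unselected students, the video thus carries a real risk of weakening your comparison.

Do not make the substitution. Translate the article and have controls read it for the full seven minutes in the same dim room. Give them the same state ratings as the mirror group, and check that their depersonalization stays roughly level before interpreting the accuracy difference.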